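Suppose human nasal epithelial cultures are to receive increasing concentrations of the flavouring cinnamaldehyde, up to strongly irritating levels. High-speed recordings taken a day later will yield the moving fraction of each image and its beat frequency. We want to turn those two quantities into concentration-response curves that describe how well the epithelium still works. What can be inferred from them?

Let an image contain N pixels, of which C fluctuate because of attached cilia and M because of other motion. The active fraction is A = (C + M)/N. If frequency is averaged over active pixels, then F = (C × fc + M × fm)/(C + M), where fc and fm are the two groups' mean frequencies.

Neither expression contains the surviving fraction of the culture. Requiring a minimum A constrains only C + M, so it cannot guarantee living tissue. High readings from largely dead tissue do occur in surfactant-exposed bronchial MucilAir. They are not established for flavourings in nasal cultures, but these doses might kill, so we measure survival separately.

After filming, run resazurin on each culture and calculate V = 100 × (sample − blank)/(vehicle mean − blank). Corroborate damage with lactate dehydrogenase release or histology. Plot A and F against V before fitting.

Low A with high V indicates ciliary impairment and is retained. Passing A with low V calls for watching the video. Report attached beating cilia as survivors in damaged tissue, and exclude the reading if the motion is debris, drift or loose cells.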